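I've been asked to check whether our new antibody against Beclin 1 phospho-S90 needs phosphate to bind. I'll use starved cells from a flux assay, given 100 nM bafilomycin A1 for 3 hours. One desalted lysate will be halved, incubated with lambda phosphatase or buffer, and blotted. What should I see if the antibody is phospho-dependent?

These cells will have met a measuring reagent while alive, and such reagents can create part of the signal later credited to the biology. Bafilomycin at this dose induces S90 phosphorylation even without starvation, probably by oxidative stress. If I were sizing the starvation response, I would need drug-free lanes.

But the distortion matters only if my conclusion depends on why the site was phosphorylated. Both halves start with identical protein, and the enzyme removes phosphate whichever stimulus put it there. I'll use the lysate as planned and run the halves side by side. I expect a phospho-S90 band after buffer, little or none after phosphatase, and equal total Beclin 1.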